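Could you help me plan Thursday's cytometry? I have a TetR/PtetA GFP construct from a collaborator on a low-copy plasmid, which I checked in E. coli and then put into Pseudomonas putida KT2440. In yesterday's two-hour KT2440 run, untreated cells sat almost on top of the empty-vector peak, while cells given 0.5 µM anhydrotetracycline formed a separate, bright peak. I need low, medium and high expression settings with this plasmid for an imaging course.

Go ahead with a normal titration. A Tet cassette brought from E. coli can be almost fully on in P. putida without inducer, although results differ among labs and designs, so each construct needs checking. Your dark untreated cells and separate induced peak already settle that for this plasmid and strain.

Prepare threefold dilutions from 0.5 µM downward, plus zero inducer and empty vector, using three independent cultures. Read them at two hours and plot background-subtracted medians against dose. Pick three concentrations that give reproducibly distinct brightness.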